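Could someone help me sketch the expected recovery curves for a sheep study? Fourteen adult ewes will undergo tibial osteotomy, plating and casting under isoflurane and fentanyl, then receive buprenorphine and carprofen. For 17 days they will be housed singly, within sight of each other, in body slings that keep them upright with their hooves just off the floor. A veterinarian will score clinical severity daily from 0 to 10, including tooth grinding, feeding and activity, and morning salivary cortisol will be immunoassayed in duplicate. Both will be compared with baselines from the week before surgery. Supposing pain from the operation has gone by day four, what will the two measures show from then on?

Neither measure responds specifically to pain. Salivary cortisol follows free circulating cortisol, which rises with many stressors, while tooth grinding, poor feeding and inactivity accompany discomfort of many kinds. The useful test is to ask what an unoperated ewe would show in the same housing.

That ewe would hang for 17 days, unable to stand, walk, lie down or join the flock. Her weight would press on the sternum, abdomen and groin, potentially hindering rumination and causing sores. Seeing other sheep softens the isolation but does nothing for the restraint. Activity would be restricted mechanically, and reduced feeding and tooth grinding are plausible too. Only a point or two is needed to keep the score above a near-zero baseline, and suspension could easily supply that. The preoperative baseline does not include this burden.

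Cortisol could also mislead in the opposite direction. The adrenal response to continuous restraint often fades over days, so one morning sample can look normal in an animal that remains uncomfortable. Drug effects are a smaller concern: anaesthetic effects should be gone by day four, and although continued buprenorphine could alter feeding and activity, it is unlikely to rival the sling.

The clinical curve should therefore peak in the first few days and fall only partly, settling above baseline until the slings are removed, possibly creeping upward if sores or digestive problems develop. Cortisol will probably remain somewhat raised and variable after day four, then drift toward baseline with habituation, perhaps reaching it while clinical scores are still high. Neither residual elevation would demonstrate surgical pain. Separating the causes requires measurements in slings before surgery or in sling-only controls, plus follow-up after release. Supports that let the ewes bear weight on their sound limbs would also reduce the welfare cost.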